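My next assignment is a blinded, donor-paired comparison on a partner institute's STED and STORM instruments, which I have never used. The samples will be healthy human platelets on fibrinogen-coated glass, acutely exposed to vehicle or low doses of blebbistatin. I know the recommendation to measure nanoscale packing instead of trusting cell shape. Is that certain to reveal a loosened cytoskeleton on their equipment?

It is not guaranteed on a different setup, though the effect is established. In these platelets, mild inhibition loosens actin bundles and vinculin clusters and dims myosin clusters, leaving confocal shape normal.

I will stain everything together and compare groups for cumulative actin intensity divided by bundle width, median myosin cluster intensity, and vinculin cluster area and density. Each donor will contribute vehicle and 3 μM samples. I expect lower actin intensity per width at 3 μM. If that drop is missing, I will withhold any verdict of "intact"; once I see it, I will judge the other doses by packing.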